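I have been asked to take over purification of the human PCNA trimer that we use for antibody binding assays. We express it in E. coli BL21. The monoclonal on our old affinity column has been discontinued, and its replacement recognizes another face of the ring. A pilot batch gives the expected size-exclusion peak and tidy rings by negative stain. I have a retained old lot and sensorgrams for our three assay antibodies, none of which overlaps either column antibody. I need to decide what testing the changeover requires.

My instinct is to do an ordinary lot comparison and expect the three assay epitopes to be unchanged. Is there a reason to distrust that here?

I would distrust it with a heavily glycosylated antigen such as HIV-1 Env. There, one harvest contains many glycoforms, and an antibody column may take only some of them. The chosen molecules carry different glycans all over their surface, so remote epitopes can shift despite flawless micrographs. I would then need a split harvest, a less selective reference column and site-specific glycan analysis.

Our PCNA, however, comes from BL21, which does not glycosylate it. There are no glycoforms for the two antibodies to sort, so that concern does not apply. What remains are the familiar risks of a new resin: damage during elution, aggregation, contaminants and leached antibody. The standard checks cover those.

1. I will purify a full batch, neutralize the eluate promptly if it comes off in acid, and apply our usual size exclusion.
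2. I will run the load, flow-through and product on a gel to check capacity and purity, and test the product for leached IgG.
3. I will confirm that it elutes as a trimer and determine its concentration as we did for the retained lot.
4. I will run old and new lots together against our three antibodies, with equal amounts on the sensor and replicate injections. Responses and kinetics must meet our existing acceptance limits.
5. If they do, I will record the resin change and release the batch. If they do not, I will look first at concentration, elution conditions and the age of the retained sample.

That is enough for this protein, and I can book the instrument for a single routine session.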